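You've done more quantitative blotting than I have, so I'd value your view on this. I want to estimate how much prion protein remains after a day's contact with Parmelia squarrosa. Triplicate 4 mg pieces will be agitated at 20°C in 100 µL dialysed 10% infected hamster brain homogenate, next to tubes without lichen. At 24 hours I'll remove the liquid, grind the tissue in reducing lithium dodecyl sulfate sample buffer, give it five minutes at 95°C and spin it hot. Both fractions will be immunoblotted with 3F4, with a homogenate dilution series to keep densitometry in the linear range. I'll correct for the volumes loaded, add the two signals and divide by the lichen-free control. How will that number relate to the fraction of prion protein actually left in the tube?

Hot dodecyl sulfate unfolds proteins and coats them with negative charge, which breaks up prion aggregates and strips adsorbed protein from solids, while the reducing agent deals with disulfides. So your liquid fraction reports what stayed free, and the tissue extract reports what stuck or soaked in.

Could the lichen's chitin hold some back and make it look degraded? It may well bind some during the incubation, but that binding would have to survive grinding and 95°C in excess detergent. Adsorption to a polysaccharide is noncovalent, just what this treatment disrupts, and spinning hot keeps the released protein in solution. With only 4 mg of tissue, I'd expect any residue to be small beside the blot's scatter.

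Your number should therefore be a fair estimate of the fraction left, meaning total prion protein that still carries the 3F4 epitope and is large enough to run as a band. Allow roughly 10–20% for densitometry. A value near 1 means it persisted, wherever it ended up, and a consistent 0.3 means about 30% remains.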